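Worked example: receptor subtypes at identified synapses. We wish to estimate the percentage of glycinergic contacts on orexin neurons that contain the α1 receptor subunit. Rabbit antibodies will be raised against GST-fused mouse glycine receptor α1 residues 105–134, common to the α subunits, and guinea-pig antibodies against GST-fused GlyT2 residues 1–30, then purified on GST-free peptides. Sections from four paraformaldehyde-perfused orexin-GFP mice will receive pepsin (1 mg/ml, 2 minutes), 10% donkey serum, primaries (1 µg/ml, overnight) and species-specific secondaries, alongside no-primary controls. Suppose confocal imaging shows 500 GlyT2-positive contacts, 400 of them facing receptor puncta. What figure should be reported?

The arithmetic gives 400/500, or 80%, but what that measures depends on what your rabbit antibody recognizes. Residues 105–134 come from α1, yet they are common to the α subunits, so antibodies against them should also bind α2, α3 and α4. Purification on the GST-free peptide removes anti-GST antibodies while retaining precisely those that bind the shared sequence. Your no-primary controls test background from the secondaries and cannot reveal this cross-recognition.

That would matter little if nearly every receptor cluster on orexin neurons contained α1. It is the predominant adult α subunit in the spinal cord and brainstem, but α2 and α3 also occur in the adult brain, and assuming α1 dominance in these hypothalamic cells would assume the answer. Nor does the error cancel in the ratio. The denominator is defined independently by GlyT2, while any contact bearing only α2 or α3 receptors inflates the numerator. You could get the same 400 whether nearly all or very few contained α1.

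A lesser concern is that pepsin may expose postsynaptic receptor epitopes incompletely, or affect GlyT2 staining differently. Some of the 100 negative contacts could therefore have undetected receptors, while others may be close appositions without a synapse. This qualifies the count as detectable labelling, but even perfect detection would not identify the subtype.

I would report that 80% of GlyT2-positive contacts on orexin neurons faced glycine receptor α-subunit immunoreactivity, with the subtype undetermined. No α1-specific percentage can be obtained from these data, and 80% is an approximate ceiling only if detection is efficient. To get the figure you want, repeat the staining with an antibody against a sequence unique to α1, such as its extreme N terminus or a divergent part of the large intracellular loop, and validate it on cells expressing each α subunit or on α1-deficient tissue.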